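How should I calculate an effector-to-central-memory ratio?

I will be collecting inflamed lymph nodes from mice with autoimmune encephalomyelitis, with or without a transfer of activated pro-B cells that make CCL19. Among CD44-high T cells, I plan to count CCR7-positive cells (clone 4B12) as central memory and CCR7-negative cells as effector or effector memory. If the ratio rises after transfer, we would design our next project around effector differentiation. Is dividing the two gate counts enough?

No, because your CCR7 gate will misassign cells. In nodes supplied with extra CCL19, ligand hides the receptor from 4B12, pushing positive cells into your negative gate and inflating the ratio. A quick acid wash largely removes the CCR7 difference from controls. Labs disagree in their results, so check yours before committing to the project.

Halve each sample. Wash one half in 0.2 M acetic acid with NaCl, trying 15–60 seconds on ice first, and return it to neutral buffer. Look up the salt in an established stripping protocol, since this recipe's 0.5 mM departs from the conventional 0.5 M. Mock-wash the other half in neutral buffer. Fc-block for 10 minutes at room temperature and stain with isotype controls. Ease off the timing if control CCR7 falls, and compare CD44 between halves, as the effect on other markers is unknown.

Calculate CCR7-negative divided by CCR7-positive for each half. Expect the recipients' excess to shrink only with acid. In that case, report masking, and do not base the differentiation project on the unstripped ratio.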